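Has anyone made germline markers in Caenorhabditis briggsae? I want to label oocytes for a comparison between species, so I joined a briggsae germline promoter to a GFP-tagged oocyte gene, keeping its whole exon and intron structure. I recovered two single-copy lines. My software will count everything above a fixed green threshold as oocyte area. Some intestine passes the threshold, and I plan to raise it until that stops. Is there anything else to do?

Find out what the intestinal signal is first. Your promoter is only part of the regulatory DNA you inserted. In C. elegans, a germline-promoter construct with native introns can also be expressed in the gut, possibly through intronic GATA-factor sites. That explanation is untested, so check your own species directly.

Image whole tagged and untagged briggsae of the same age at identical settings, including a long exposure. Subtract the untagged mean gut intensity and weigh what remains against the variation among untagged animals. A remainder specific to the GFP channel in both lines is probably real. Raising the threshold would conceal it and could discard dim oocytes too.

Scanning both intron strands can suggest candidate sites, but expect about 2Lp chance hits, for total intron length L and match probability p per position. Transgene RNA in the intestine would be better evidence of local expression.

If the gut signal is real, outline the oocytes anatomically, or rebuild from cDNA with synthetic introns and verify that marker the same way.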